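Simplified tests miss effects that depend on a second ingredient. Two fluorescent calcium sensors may perform alike in plain buffer, yet differ greatly in cells. Cellular magnesium raises their background glow unequally, and the buffer contains none to expose the difference.

Likewise, a fungal protein that dampens plant immunity looks useless when tested with the immune receptor alone. Until the molecule that activates the receptor is added, there is no cell death for it to prevent.

**Exercise**

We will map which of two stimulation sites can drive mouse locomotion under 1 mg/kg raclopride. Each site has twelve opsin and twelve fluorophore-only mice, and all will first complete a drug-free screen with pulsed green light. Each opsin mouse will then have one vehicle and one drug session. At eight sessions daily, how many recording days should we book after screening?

**Solution**

Answering six days assumes that a stimulus screened alone stays inactive in combination. But raclopride, like magnesium or the immune trigger, can uncover a response: drugged mice lacking opsin may move more under the laser, possibly through arousal. Both sites could then seem effective when neither is.

The screen cannot replace drugged controls, so all 48 mice need both injections. Book 96 sessions, or twelve recording days, counterbalancing order and allowing a washout. Check group sizes against pilot variability for the group × drug × light-phase interaction. Count a site as effective only if its opsin mice increase their distance per minute reliably more than its equally drugged controls.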